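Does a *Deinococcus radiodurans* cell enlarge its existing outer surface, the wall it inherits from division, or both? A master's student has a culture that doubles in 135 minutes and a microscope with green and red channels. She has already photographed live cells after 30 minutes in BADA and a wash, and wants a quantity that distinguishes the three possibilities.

Brightness requires dye incorporation, and these septa grow with essentially none, so intensity cannot decide. Counterstain membranes with Nile Red and confirm that septa are red-only, since evidence remains limited.

A newborn cell then has green length G and septal length S. One doubling after washing, that septum lies exposed on its two daughters. Measure their combined exterior green length G′ and red-only length S′ at the matching stage, ignoring the newest septum. With stationary label, color preserves origin. Hence G′ − G measures peripheral expansion, and S′ − S measures septum-derived expansion.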